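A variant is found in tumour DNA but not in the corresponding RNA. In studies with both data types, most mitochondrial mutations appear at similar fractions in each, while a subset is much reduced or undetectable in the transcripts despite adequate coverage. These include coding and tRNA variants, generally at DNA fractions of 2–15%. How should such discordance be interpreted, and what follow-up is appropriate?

I would first suspect that the discordant variants are not in mtDNA at all. Nuclear insertions of mitochondrial sequence (NUMTs) contribute DNA reads but are generally not transcribed, which fits low fractions across both coding and tRNA genes. The possibilities, in order, are these:

- NUMT reads are especially likely when mtDNA copy number is low or the insertion is amplified. Look for variants linked on the same reads, mates mapping to the nucleus, and the same alleles in normals. Absence from the matched normal does not exclude a somatic insertion. Realign to the combined nuclear and mitochondrial reference and remove calls with nuclear evidence.
- Contamination, damage or systematic error may affect only the DNA library. Contaminating alleles form another haplotype, which Haplocheck can detect, while damage often shows read orientation bias. Filter these or remake the library. Below about 5%, errors can survive deep coverage and strand filters, so treat those calls as unresolved if they show more transversions, especially T>G, than the concordant variants.
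- DNA and RNA from different tissue pieces may differ in purity or subclones. Check whether expressed nuclear mutations also drop out, and repeat on co-extracted material.
- Real effects on RNA processing or stability are possible, particularly for tRNAs. However, standard RNA-seq captures mature tRNAs poorly, and processing defects often raise the mutant RNA fraction because precursors accumulate. Mitochondria also lack conventional nonsense-mediated decay.

The quickest discriminator is to multiply each DNA fraction by the sample's mtDNA copies per cell. A result of about one or a few copies fits a NUMT, whereas dozens or hundreds argue against an ordinary insertion. Discordance concentrated in low-copy samples points the same way.

For the survivors, sequence long-range PCR products from a fresh extraction, or first deplete linear DNA with exonuclease V if the mtDNA is intact. True mitochondrial variants persist, while NUMT alleles fall away. Long reads can resolve remaining cases. Until then, flag these calls and report burden with and without them, reserving northern blots or stability assays for confirmed variants.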